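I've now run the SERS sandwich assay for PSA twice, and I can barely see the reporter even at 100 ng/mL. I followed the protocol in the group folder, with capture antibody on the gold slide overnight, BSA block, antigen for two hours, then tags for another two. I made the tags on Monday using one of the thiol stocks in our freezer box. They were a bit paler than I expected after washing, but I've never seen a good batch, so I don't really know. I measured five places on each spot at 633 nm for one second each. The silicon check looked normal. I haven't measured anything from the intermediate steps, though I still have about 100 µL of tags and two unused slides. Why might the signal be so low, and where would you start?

I'd start with the tags. The paleness suggests you lost gold during washing, and the freezer thiol is an unknown, so find out exactly which you used. Before using either slide, take a UV-vis spectrum of about 10 µL diluted tenfold, and dry 2 µL on foil for Raman. The dried tags should give obvious reporter bands.

These are the likely causes, in order:

1. The tags were lost or aggregated. Compare their absorbance with the starting colloid, allowing for volume changes. A low peak means loss, while a broad red tail means aggregation. Remake them in low-binding tubes with 0.1% BSA in the washes, respinning any pink supernatant and slowing the spin if pellets won't redisperse. If your thiol was 4-methoxy-, 4-hydroxy- or 4-aminothiophenol, switch to 4-nitrothiophenol. Thiols displace the citrate whose charge keeps gold dispersed, and with those electron-donating groups it can crash during coating or spinning, while the electron-withdrawing nitro group preserves more charge.

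2. The reporter is wrong or degraded. Plenty of gold but little Raman signal points here. Check that the stock really was a reporter, since linker and PEG thiols give very little signal, and make a fresh solution from solid.

3. The measurement is too insensitive. Silicon can look fine when one second is too short for your sample. Refocus on an existing 100 ng/mL spot and try 10 to 30 seconds at around 1 mW, over 20 or more positions, alongside the blank. Check the gold size too, as 20 nm is much dimmer than 50 to 60 nm.

4. The sandwich isn't forming. If the tags are bright, confirm that the antibodies are a matched pair for your form of PSA, and use fresh antigen.

If the tags pass, use one slide for three spots: zero PSA, 100 ng/mL PSA, and a spot coated with anti-IgG against the tag antibody's host species. About 20 µL of tags each should do, kept in a humid box. If only the anti-IgG lights up, suspect the capture layer or antigen. If nothing does, redo the conjugation.

Save the last slide for the corrected assay, ideally alongside a colleague's working tags.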